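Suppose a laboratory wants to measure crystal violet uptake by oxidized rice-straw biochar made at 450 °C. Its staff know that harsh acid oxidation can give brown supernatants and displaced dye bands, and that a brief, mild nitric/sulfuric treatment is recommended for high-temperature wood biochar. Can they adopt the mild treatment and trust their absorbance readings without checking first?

No, this material needs its own check. Nitric/sulfuric treatment at up to 60 °C for up to 30 minutes gives usable readings with high-temperature poplar biochar. It is a sensible starting point here, although a low-temperature straw char may respond differently, as may another dye.

Two errors should be looked for. Brown color, which can persist through washing, makes adsorption seem lower. A red-shifted band makes it seem higher, and no blank repairs that.

Prepare a small batch and agitate it in buffer under assay conditions, omitting the dye. Centrifuge, confirm the pH, and add a measured amount of crystal violet to one portion of the liquid. Using the other portion as the blank, scan this mixture and a normal test supernatant. All measurable bands must have the position and shape seen for dye in buffer, and the added dye must give its known concentration.

Only when both requirements are met should the laboratory adopt the treatment and report 100 × (ci − cf)/ci from the initial and blank-corrected final concentrations.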